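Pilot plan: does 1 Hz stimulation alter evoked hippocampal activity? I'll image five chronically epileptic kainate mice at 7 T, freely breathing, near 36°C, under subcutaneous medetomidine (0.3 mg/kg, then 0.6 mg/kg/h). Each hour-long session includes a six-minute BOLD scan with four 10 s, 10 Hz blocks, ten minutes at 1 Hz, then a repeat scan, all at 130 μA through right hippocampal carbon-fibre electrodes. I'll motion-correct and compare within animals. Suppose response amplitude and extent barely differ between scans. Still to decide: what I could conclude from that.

An unchanged response is informative provided the probe could have registered a change. The first concern is therefore a ceiling: 10 Hz trains in epileptic hippocampus can trigger afterdischarges, whose largely all-or-none BOLD response could hide altered excitability. That would require most blocks to be saturated or seizure-like, which should be conspicuous as spreading activity that outlasts stimulation well beyond the haemodynamic lag, often followed by weakened responses. With a moderate current and repeatable, stimulus-locked responses, this is an unlikely explanation.

Sedation drift is another possibility. However, continuous medetomidine infusion and controlled temperature suit scans only ten minutes apart, and drift would have to oppose and nearly equal the stimulation effect to produce a null. Such cancellation is unlikely if breathing remains steady.

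The reasonable conclusion is that ten minutes of 1 Hz stimulation at 130 μA produced no large, lasting change in the BOLD response to 10 Hz stimulation in these sedated epileptic mice. The interval around the paired differences indicates how large a change remains possible. This is a valid pilot result, though it does not address suppression during the 1 Hz train, effects fading within seconds, longer treatment, or spontaneous seizures in awake animals.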